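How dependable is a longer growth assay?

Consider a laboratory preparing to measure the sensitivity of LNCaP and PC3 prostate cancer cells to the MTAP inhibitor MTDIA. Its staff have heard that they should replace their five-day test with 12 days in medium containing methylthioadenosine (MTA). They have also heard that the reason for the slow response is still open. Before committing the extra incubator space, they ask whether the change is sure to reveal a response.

For these lines and this inhibitor, the longer assay is dependable. In the presence of 20 µM MTA, both appear resistant at four to six days and respond at nanomolar concentrations by day 12. A faster line such as FaDu responds within six days, so its success in a short test demonstrates active drug while leaving the prostate lines' sensitivity hidden.

The remedy does not depend on knowing the cause. An early rise in MTAP protein may compensate for inhibition, although slow division or large polyamine reserves could also produce the delay. Extending the exposure works whichever is responsible. It does depend on the supplement, because cultures without added MTA remain insensitive at day 12.

To perform the assay, plate triplicate wells of 125,000 cells in six-well plates. Each receives 2 mL RPMI containing 10% fetal bovine serum and 1% penicillin-streptomycin. Begin treatment 24 hours later with vehicle or an MTDIA series spanning 1 nM to 1 mM, both with and without 20 µM MTA. Wells containing MTA alone are essential, as they separate the inhibitor's effect from that of the supplement.

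Supply fresh medium and compounds at 48-hour intervals. At 96-hour intervals, detach the cells with trypsin, take about 2% for a trypan blue count, and transfer the rest to a larger vessel. On days 4, 8 and 12, determine the absolute IC50, the dose that halves the live count relative to the matching control without inhibitor. State the exposure time and MTA concentration with every value. The intermediate counts show the response developing, but a sensitive line can still escape detection on day 8.

The laboratory should reserve space for the full 12 days, with no preliminary trial of the schedule, and judge both lines by their final curves against MTA alone.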